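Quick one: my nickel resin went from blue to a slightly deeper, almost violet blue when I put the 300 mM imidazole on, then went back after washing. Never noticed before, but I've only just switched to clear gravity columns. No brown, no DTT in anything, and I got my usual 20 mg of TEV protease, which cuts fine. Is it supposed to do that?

Yes, that's normal. Imidazole replaces water at the nickel's free coordination sites, which shifts the color toward a deeper violet blue, and washing it out reverses the change. It will have been happening all along, hidden by your old columns.

The colors to watch for are brown, which usually means reduced nickel, and white, which means it has been stripped. With your usual 20 mg of active TEV, just keep using the resin as you have been.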